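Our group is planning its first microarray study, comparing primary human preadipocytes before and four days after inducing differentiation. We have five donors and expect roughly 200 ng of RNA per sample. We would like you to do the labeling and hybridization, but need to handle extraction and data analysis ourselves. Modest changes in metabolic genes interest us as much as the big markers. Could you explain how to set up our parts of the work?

Set it up as a paired study, with day 0 and day 4 samples from each donor, making ten arrays. Your 200 ng is enough, as standard labeling kits typically take 50 to 100 ng, though we should confirm the platform and input before you harvest.

Use similar, early passages, one serum lot and one batch of induction reagents. Take day 0 at confluence, just before induction, and harvest both time points at the same interval after a medium change, since feeding shifts metabolic genes. Keep spare wells for Oil Red O staining at days 10 to 14, because donors differentiate unevenly. To separate induction from time in culture, you would need five more arrays of uninduced day 4 cells.

Lyse directly in the well, using 350 µL of RLT with the RNeasy Micro kit, and store lysates at -80°C. Extract all ten together, or keep each donor's pair in one batch. Include on-column DNase and elute in 14 µL. Measure by Qubit, since the NanoDrop is unreliable at these concentrations, and aim for a RIN of at least 8 on a Bioanalyzer Pico chip. Send us about 120 ng on dry ice with a sample sheet identifying the pairs, so we can process them together. Before shipping, use a little of the remainder to confirm by qPCR that PPARG and FABP4 have risen.

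For analysis in R, use RMA for Affymetrix arrays, or background correction and quantile normalization for Agilent. Inspect a PCA, remove probes near background at both time points, and fit limma with the design ~ donor + day. Use a 5% false discovery rate without a twofold cutoff, which would discard the modest changes you want.

Before trusting those changes, plot log2 fold change against average log2 expression. RMA can leave intensity-dependent skew that makes unchanged genes significant, perhaps especially when more genes move one way than the other. If the bulk tilts or bends away from zero, select 5,000 rank-invariant probe sets by discarding those whose ranks vary most across all ten arrays over four rounds, re-ranking each time. Fit a lowess curve through that set on each array's MA plot against the trimmed mean of all arrays, and subtract it from all that array's values. Then refit and check that the plot flattens.

Five donors will miss some 1.3-fold changes, so also test Reactome or Hallmark pathways with camera, which can detect small coordinated shifts. If more money appears, spend it on donors, and freeze duplicate lysates now for backup and validation.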